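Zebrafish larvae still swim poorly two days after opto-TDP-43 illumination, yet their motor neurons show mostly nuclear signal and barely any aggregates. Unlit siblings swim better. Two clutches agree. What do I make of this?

Your result fits a lasting motor defect that doesn't require visible aggregates at the time of testing. However, unlit siblings don't control for the illumination itself.

I'd consider three explanations, in this order:

1. Transient TDP-43 oligomerization, mislocalization or aggregation caused damage that outlasted it. Protein can return to the nucleus while the muscle remains denervated. In worm neurons, light-induced TDP-43 inclusions can dissolve after roughly half a day of darkness. That may not hold in fish, so check whether yours formed and cleared. Image before illumination, immediately afterward, and at 6, 12, 24 and 48 hours, counting aggregates and measuring the cytoplasmic to nuclear ratio. Then check axons and neuromuscular junctions with SV2 antibody and alpha-bungarotoxin. Count motor neurons too, since the worst affected may have died.

2. Light or heat harmed the larvae. If illuminated siblings lacking the construct also swim poorly, reduce or pulse the light and keep the water near 28.5°C. Check swim bladder inflation, and test touch responses, since retinal damage can distort visually driven swimming.

3. TDP-43 is still dysfunctional despite looking normal. Small oligomers escape ordinary imaging, and nuclear protein isn't necessarily working. If the controls and junctions look healthy, try solubility fractionation or examine splicing in sorted motor neurons.

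The quickest deciding experiment is to compare construct-positive and construct-negative siblings, each lit and unlit. A larger light-induced deficit in carriers implicates the construct. If available, add a matched Cry2 fluorophore line lacking TDP-43 to separate TDP-43 toxicity from clustering alone.

Start with about 20 to 24 larvae per group from each of three clutches, randomize positions, score blind, and compare the effect within each clutch. Use separate larvae for each imaging time point, because 488 nm excitation activates Cry2, and handle dark controls under red light. Fix some from every group as the light goes off, so you can look for early changes later.

For now, you can report that illumination is followed by a persistent swimming deficit with little visible aggregation at two days. Attributing it to oligomers, or saying that aggregates never formed, would take more evidence.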